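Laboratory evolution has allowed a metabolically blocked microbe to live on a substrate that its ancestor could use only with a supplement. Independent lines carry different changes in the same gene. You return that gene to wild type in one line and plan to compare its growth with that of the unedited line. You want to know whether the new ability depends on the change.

**1. What does the variety of evolved alleles imply for your starter cultures?**

Many mutations probably confer the trait, so your revertant can easily regain it. A starter containing substrate plus supplement can enrich those suppressors before measurement begins, and washing retains them.

**2. How should you prepare and run the comparison?**

The decisive move is to exchange the starter's test substrate for one supplying that side of the block through another pathway. Exclude it from plates and stocks too, and limit transfers. Raise roughly eight verified colonies separately, treating the parent alike. Wash three times without carbon, dilute to OD600 0.01 in test medium, include supplemented viability controls, and plot individual curves for five days or more.

**3. How far can you trust the outcome?**

Viable, flat revertants beside a reliably growing parent support dependence. Before believing growth, sequence the complete gene, then the genomes of retested isolates if nothing changed. The exchange has been little tested, so compare starter media and keep whichever grows both strains, preserves the trait, and minimizes escape.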